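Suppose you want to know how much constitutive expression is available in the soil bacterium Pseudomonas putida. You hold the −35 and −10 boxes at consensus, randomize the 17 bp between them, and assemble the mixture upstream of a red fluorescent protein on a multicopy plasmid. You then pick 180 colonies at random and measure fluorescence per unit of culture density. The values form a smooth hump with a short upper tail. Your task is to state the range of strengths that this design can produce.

It is tempting to quote the lowest and highest readings. However, random picking samples only promoters whose hosts could form a colony. A nearly optimal design can lose most of its variants before that stage and still give a convincing histogram. Picking more colonies cannot bring them back, so measure the loss first.

Build two controls alongside a fresh library. Give one a poor spacer length, such as 15 bp, and put the random region into the other without promoter boxes. Use equal DNA amounts and one batch of competent cells, and replicate each assembly.

Calculate survival = library colony yield / control colony yield, for each control. A shortfall larger than the variation between replicates suggests selection.

Next, sequence several dozen clones per library. Compare each motif's frequency with the promoterless control, which exposes synthesis bias, and with chance, which is 1/4^k for k specified bases at a fixed position. Comparing bright with dim clones would miss anything that both needed to survive. These yield and composition checks matter most. If both match the controls, use ordinary sampling statistics.

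Otherwise, rebuild with a weaker ribosome binding site, recloning your best promoter as a reference. If stronger promoters now appear, protein burden was limiting. An unchanged ceiling does not establish a maximum, because transcription or the RNA itself may do the harm.

Then fix each enriched motif in an otherwise random library and measure output. It may be common because it weakens the promoter enough to spare the cell.

Where selection is evident, report your top value as the strongest recoverable in this construct, a lower bound on the true maximum. Repression until measurement, a single-copy construct or an unrelated reporter might restore the range, but accept these untested remedies only when yield and composition approach the controls. The evidence comes from one E. coli system, so your controls must decide the matter for P. putida.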